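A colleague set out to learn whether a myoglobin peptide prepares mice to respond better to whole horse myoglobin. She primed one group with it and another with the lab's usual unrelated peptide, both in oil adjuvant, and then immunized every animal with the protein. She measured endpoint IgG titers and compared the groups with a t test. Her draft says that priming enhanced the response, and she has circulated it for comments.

The draft can say at most that the groups differ. Its conclusion assumes that the unrelated peptide did nothing, yet such a peptide can depress the later antibody response roughly threefold. This is possible even when it resembles neither the antigen nor any mouse protein and elicits nothing measurable after priming. Since every animal received a peptide, no reanalysis can reveal which group shifted. I recommend repeating the experiment as follows.

1. Above all, include mice primed with adjuvant alone, alongside both peptide groups. Add buffer-primed mice to isolate the adjuvant's effect, and a second unrelated peptide if possible. Keep the myoglobin immunizations identical.

2. Take the standard deviation, s, from the existing log10 titers and choose the smallest log difference of interest, d. About 16s²/d² mice per group gives 80% power, before allowing for multiple comparisons.

3. Label the mean log titers T for the myoglobin peptide, C for the unrelated peptide and A for adjuvant alone. The draft's effect splits as T − C = (T − A) + (A − C), and only the first term is enhancement. Estimate all three contrasts by ANOVA with Tukey intervals, reporting fold changes as 10^difference.

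4. Keep the word "enhanced" only if T is above both A and C. Should T lie near A with C beneath them, write that the control suppressed the response. If the intervals are wide, say that the question remains open.

5. At the end of immunization, assay responses to the unrelated peptide itself, and compare that group's myoglobin-specific cytokines with those of the adjuvant-only mice.

6. Measure antibodies to individual myoglobin peptides too, because priming can raise reactivity to one region without altering the total titer. Postpone mechanistic work until it is clear which group moved.

She should not simply divide her fold change by three. The evidence for suppression is slim, and her control may be harmless. The new group will test that.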